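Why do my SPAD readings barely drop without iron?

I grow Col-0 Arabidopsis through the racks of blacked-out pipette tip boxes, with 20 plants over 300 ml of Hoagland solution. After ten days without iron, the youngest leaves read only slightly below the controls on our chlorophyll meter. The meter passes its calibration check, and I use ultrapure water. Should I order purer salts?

Thin your boxes before buying anything. The uptake system that Arabidopsis switches on when short of iron also brings in manganese and zinc, and their accumulation seems to deepen the yellowing. Each plant's share is concentration × volume ÷ plant number. At 15 ml apiece, yours get very little, so they can be short of iron and still look fairly green. Purer salts would not fix that.

Put at most three plants in a box, which gives each 100 ml. For the strongest symptoms, move to single plants in 400 ml pots. Keep manganese and zinc at full Hoagland strength, supply enough sulphate, and give the controls the same plant number and solution changes. Use more boxes to recover your sample size.

The size of this effect is not well established across setups, so run boxes of 1, 3 and 20 side by side. Read leaves formed after transfer, and check some readings against extracted chlorophyll. If the single plants also stay green, have their leaves analysed for manganese, zinc and iron before hunting for contamination.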